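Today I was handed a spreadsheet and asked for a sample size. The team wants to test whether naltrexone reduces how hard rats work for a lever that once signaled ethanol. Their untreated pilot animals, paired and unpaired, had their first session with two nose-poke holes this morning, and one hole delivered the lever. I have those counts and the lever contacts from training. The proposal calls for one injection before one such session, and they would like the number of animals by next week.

Any sample size depends on the untreated effect that the drug is supposed to reduce, and this morning may not have captured it. Reinforcement by an ethanol cue can show up in just some later sessions, and just in sign-trackers, the rats that engaged the lever. I could end up sizing a study with no preference to suppress.

So I'll ask for the pilot to continue tomorrow, to about four daily tests without ethanol. My daily estimate will be the active-minus-inactive difference in paired rats less that in unpaired rats. I'll fit group, hole and session together, with corrected, prespecified contrasts that include sign-trackers against other paired animals. Then I'll size a repeated-test design, allowing for the share that sign-track. Picking the best-looking day would exaggerate the effect.

If someone proposes a quick habituation instead, I'll explain that the first test can remain blank anyway, and that exploration has never been established as the cause.

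The longer pilot also checks whether we see a delay at all. Only one laboratory's ethanol work supports it, and elsewhere food cues commonly work within a session, with no habituation described.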